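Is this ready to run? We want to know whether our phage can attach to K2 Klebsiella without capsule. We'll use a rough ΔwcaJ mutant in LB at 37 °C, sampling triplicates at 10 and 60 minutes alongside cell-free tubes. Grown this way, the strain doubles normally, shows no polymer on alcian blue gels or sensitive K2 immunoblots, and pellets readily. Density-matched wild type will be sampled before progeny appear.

Whenever a mutant stands for total absence, I ask whether a trace could still do the job. In neural tracing, slight leakage of a switched-off receptor probably lets rabies tracer into the wrong cells. Likewise, some rough mutants, even ΔwcaJ, keep large polysaccharide and bind most phage in an hour while others bind almost none, which can falsely suggest another receptor. Reports are mixed, so each strain needs checking.

That explanation needs leftover polymer, though, and your gels and immunoblots have already tested for it directly under these growth conditions. Go ahead as written. Calculate adsorption against the cell-free titre at each time, and read reproducible binding to this mutant as evidence of capsule-independent attachment.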